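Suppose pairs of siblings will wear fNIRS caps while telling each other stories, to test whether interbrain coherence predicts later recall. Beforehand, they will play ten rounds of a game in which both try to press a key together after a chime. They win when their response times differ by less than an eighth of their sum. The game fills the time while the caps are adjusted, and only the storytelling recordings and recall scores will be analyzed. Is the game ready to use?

**1. When does this kind of scoring mislead?**

It misleads when wins are taken as a measure of coordination. Pairs who simply react as fast as possible often win, and pairs who wait receive a wider margin without necessarily pressing closer together. Results differ between labs, so anyone measuring coordination this way should check pilot response times and raw gaps. If racing is common and often wins, it is worth trying a smoothly narrowed margin for fast presses, with a warning that speed makes the task harder. That remedy is unproven and needs another pilot.

**2. Which fact decides the siblings' case?**

Only storytelling and recall enter the analysis. Neither the game's wins nor any brain signals from it will support a claim about coordination. A pair could race through all ten rounds and the game would still have passed the time.

**3. What should the experimenter do?**

The experimenter should keep the ordinary rule, awarding a win when |RT1 − RT2| < (RT1 + RT2)/8, and run the game as planned.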